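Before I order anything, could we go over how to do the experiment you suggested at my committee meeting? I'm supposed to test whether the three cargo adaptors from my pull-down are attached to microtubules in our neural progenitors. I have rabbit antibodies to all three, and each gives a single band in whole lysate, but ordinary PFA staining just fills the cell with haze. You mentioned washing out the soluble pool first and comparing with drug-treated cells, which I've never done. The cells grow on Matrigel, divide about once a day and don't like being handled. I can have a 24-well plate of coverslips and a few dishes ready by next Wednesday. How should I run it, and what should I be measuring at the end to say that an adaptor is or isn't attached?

I'd pre-extract coverslips for imaging and blot matching soluble and retained fractions. Compare DMSO, nocodazole (10 µM, 60 minutes) and taxol (5 µM, 30 minutes). Three antibodies across three treatments in duplicate uses 18 wells, leaving six for unextracted and secondary-only controls. Put poly-ornithine under the Matrigel for grip, and pilot 15, 30 and 60 second extractions on spare coverslips.

Make 60 mM PIPES, 25 mM HEPES, 10 mM EGTA and 2 mM MgCl2, pH 6.9, with 10% glycerol. Keep it at 37°C, since cold depolymerises microtubules. Rinse once, pipetting down the wall, then extract for about 30 seconds in buffer containing 0.1% Triton X-100 and protease inhibitors. Fix immediately in methanol at -20°C for five minutes, or warm 4% PFA for ten if the antibodies dislike methanol. Co-stain with mouse anti-alpha-tubulin and DAPI. If cells lift, try 0.02% saponin.

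For blots, extract one dish per treatment for two to three minutes, save the liquid and dissolve what remains in SDS sample buffer. Load equal proportions of each fraction, rather than equal protein. Probe for the adaptors, tubulin, GAPDH (which should wash out) and histone H3 (which tracks cell loss).

Measure the retained share of each adaptor, meaning retained divided by retained plus soluble. In images, measure background-subtracted intensity in about 30 interphase cells per condition at fixed settings, scoring cytoplasm, centrosomes and the nuclear rim separately. Repeat with three independent cultures.

I'd call an adaptor microtubule-associated if it lies along filaments and that signal reproducibly falls with nocodazole. A rise with taxol supports that, but isn't required. Check that nocodazole removed most retained tubulin, and if it didn't, add 20 minutes on ice with the drug.

Unchanged or increased retention despite tubulin loss suggests another anchor, but doesn't exclude microtubule binding. Nocodazole can send dynein, and probably adaptors such as BICD2, to the nuclear envelope, where they resist extraction and mask the loss from microtubules on a blot. This may vary with cell type and cell-cycle stage, so look for a brighter nuclear rim in your treated cells before calling an adaptor negative, and don't use dynein or dynactin as a positive or loading control.

Complete washout only means no stable attachment was detected, because adaptors can bind transiently or leave with their vesicles. In that case, try saponin, or proximity ligation with tubulin in unextracted cells.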